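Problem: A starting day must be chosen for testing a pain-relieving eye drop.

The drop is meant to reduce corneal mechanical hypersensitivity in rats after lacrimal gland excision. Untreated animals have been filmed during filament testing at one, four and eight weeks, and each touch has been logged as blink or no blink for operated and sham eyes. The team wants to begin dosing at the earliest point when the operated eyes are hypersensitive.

**Likely difficulty:** The log may point to a date that is too early. At one week, operated eyes can blink less than sham under pressure yet frequently on withdrawal. A yes-or-no entry merges these, so the drop could be tested when pressure responses are already depressed.

**Remedy:** Rescore the footage before setting the schedule.

1. Keep applications in which the lids and filament tip are visible. For new recordings, give ten central presses per eye with a uniform hold, such as one second.
2. Choose a release window, such as half a second. Neither timing is validated, so adjust them on blinded pilot videos, making sure spontaneous blinks seldom land in the window.
3. Log the frames at which the tip meets and leaves the cornea. Timing from contact alone confuses the responses when holds differ.
4. Enter closures beginning within that span as pressure blinks, including those that dislodge the tip. Enter new closures in the release window separately.
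5. Sort applications into pressure only, release only, both and neither.
6. For each eye and week, report sensitivity as 100 × (pressure only + both) / N, the release-only score as 100 × release only / N, and their sum. N is the number of valid applications.
7. Select the earliest week when the pressure-based sensitivity score convincingly exceeds sham. A raised sum alone does not qualify.

**Verification:** Sham eyes should respond about half the time. Compare responses with unstimulated windows of matching length, since dryness increases background blinking. Do not use spontaneous or capsaicin responses as confirmation, because they can increase while mechanical responses decline.

**If the scores conflict:** Describe that week as showing lower pressure responses and more release blinking, and examine epithelial nerve density if possible. Pressure responses may exceed sham later, after nerves regrow, but support for this time course is limited and the nerve link is correlational. Base the date on your own rescoring, and do not classify the unexplained release blinks as pain or artifact.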